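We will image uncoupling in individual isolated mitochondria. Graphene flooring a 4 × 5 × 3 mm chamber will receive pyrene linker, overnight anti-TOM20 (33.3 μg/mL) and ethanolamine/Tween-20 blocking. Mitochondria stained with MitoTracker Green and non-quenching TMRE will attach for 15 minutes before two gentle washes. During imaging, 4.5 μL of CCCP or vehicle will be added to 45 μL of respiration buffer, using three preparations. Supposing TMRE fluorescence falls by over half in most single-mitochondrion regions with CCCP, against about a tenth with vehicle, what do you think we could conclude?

Because your TMRE is non-quenching, its brightness in each mitochondrion should fall as the membrane potential falls. The question is whether anything else could remove over half the signal specifically when you add CCCP.

Graphene does quench nearby fluorophores, but the effect is confined to a few tens of nanometres. A mitochondrion is roughly 500–1,000 nm across, so most of its dye lies well outside that range. Any quenching at the base is also present before the addition. To mimic your result, CCCP would have to bring much of the dye right against the sheet while it remained inside polarised organelles, which is implausible.

The addition itself dilutes the bath by about 9%, and could disturb focus or dislodge organelles, while repeated imaging causes some bleaching. Your vehicle run shares all of these, and its fall of about a tenth is the size you might expect from dilution and slight bleaching. They would have to be about five times larger with CCCP to explain the result. MitoTracker Green, which is much less sensitive to potential once loaded, also lets you confirm that the dimmed particles are still present and in focus.

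You could therefore conclude that most of the tethered mitochondria you imaged retained a membrane potential through isolation, attachment and washing, and that CCCP depolarised them, with the response resolved in individual organelles. Relative to vehicle, the remaining signal is below about 55%. That does not mean the potential halved or vanished completely, since TMRE accumulation depends roughly exponentially on voltage and some dye binds to membranes, but it is sound evidence of the uncoupling you set out to image.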